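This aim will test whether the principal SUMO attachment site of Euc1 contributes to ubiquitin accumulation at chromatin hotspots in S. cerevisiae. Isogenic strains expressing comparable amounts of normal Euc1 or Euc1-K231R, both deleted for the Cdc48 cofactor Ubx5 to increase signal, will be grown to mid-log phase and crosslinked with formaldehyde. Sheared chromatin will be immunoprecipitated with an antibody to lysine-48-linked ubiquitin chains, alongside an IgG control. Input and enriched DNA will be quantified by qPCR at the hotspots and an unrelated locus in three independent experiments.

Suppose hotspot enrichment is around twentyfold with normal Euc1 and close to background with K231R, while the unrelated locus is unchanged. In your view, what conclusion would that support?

I first wonder whether deleting UBX5 could manufacture the difference. It impairs Cdc48-dependent removal of ubiquitylated proteins, so twentyfold probably overstates the enrichment in normal cells. But both strains carry the deletion, and slower clearance should make any residual ubiquitylation in the mutant easier to see. To reverse my reading, K231R would have to support normal ubiquitylation yet trigger a separate clearance route efficient enough to erase it. Nothing here suggests that. Comparable Euc1 levels and the unchanged unrelated locus also argue against protein loss or a general shift in recovery.

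Then I consider what the substitution removes. Arginine preserves the charge, making gross misfolding unlikely, but it blocks ubiquitin attachment as well as SUMO attachment. Could K231 simply anchor the chains? It would have to carry nearly all the hotspot ubiquitin, whereas ubiquitin ligases can often use alternative lysines. Since K231 is the principal SUMO site, loss of SUMOylation is the more economical explanation. Disrupting the surrounding SUMO consensus while keeping the lysine would distinguish the two.

I would conclude that Euc1 K231 is required for most of the K48-linked ubiquitin accumulation at these hotspots in the ubx5 deletion background, most likely through its SUMOylation. That answers the aim. It leaves open which protein carries the chains, and whether SUMO recruits a ligase or helps Euc1 occupy the sites, which Euc1 ChIP in both strains would help resolve.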